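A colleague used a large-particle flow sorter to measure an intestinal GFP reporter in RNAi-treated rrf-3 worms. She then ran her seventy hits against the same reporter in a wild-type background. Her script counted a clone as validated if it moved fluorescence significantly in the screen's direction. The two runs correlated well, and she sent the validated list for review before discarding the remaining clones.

Filtering on the original direction is routine, but it gives a strong opposite response the same verdict as no response. A good correlation can conceal a few such clones. Enhanced RNAi can silence more deeply and in more tissues, and either change could alter the sign of a reporter's response.

Please keep the clones and reanalyze all seventy with two-sided intervals for log2(GFP on RNAi / GFP on that strain's empty vector). Plot the strains against each other, drawing the diagonal and both zero lines. Expect many weakened effects, and create a separate class for clones whose intervals sit on opposite sides of zero.

Rerun those clones in both strains on one day at matched stages. Examine them under a microscope too, since sorter totals can reflect arrest, small bodies or damaged intestines. For confirmed cases, titrate the RNAi food with empty-vector bacteria in rrf-3. A switch to the wild-type direction implicates depth, and otherwise you should compare gut with neuronal knockdown. Evidence for reversals is limited and comes from dye uptake, so your rerun must establish how often they occur here.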